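Anyone seeing a crisp ribosome gradient would assume that the complexes had survived. Yet a loosely bound small RNA can fall off during lysis and spinning, appearing free unless the cells are adequately fixed first.

Yeast granule pellets can mislead too. After mild heat they may contain the standard markers but lack a protein that visibly forms foci, probably because it detaches during lysis. In each case, a durable structure gives false reassurance.

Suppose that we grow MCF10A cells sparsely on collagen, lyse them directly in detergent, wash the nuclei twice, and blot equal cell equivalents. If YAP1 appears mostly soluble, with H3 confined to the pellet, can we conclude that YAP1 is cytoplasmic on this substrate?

Location is again being inferred after disruption, which breaks frail attachments before strong ones. H3 stands in for the ribosome and YAP1 for the RNA, so leaked nuclear protein could be scored as cytoplasmic.

Ordinary fractionation generally recovers nuclear YAP1, but some labs see major washout, for unknown reasons. Check before concluding.

1. Stain matched cultures. If imaging agrees, accept the localisation.
2. If YAP1 looks nuclear, crosslink rinsed, intact cells with fresh 1 mM DSP in PBS for 30 minutes, then quench with Tris.
3. Lyse in 6 M guanidine buffer without reductant, pellet, and rinse five times.
4. Cleave with DTT at 70°C for 10 minutes. Blot beside a control without DSP, looking for retained YAP1 and depleted actin.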